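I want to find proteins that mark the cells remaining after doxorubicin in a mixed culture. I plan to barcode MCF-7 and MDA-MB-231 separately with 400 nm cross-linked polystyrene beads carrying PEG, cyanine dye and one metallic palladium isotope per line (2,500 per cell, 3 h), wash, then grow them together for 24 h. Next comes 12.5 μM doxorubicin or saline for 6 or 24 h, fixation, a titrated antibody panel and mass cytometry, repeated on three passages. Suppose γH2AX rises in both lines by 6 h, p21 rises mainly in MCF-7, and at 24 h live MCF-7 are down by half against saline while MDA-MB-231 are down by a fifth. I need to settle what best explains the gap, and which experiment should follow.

Your γH2AX result shows that doxorubicin reaches and damages both lines, so the gap probably arises largely downstream. MCF-7 has wild-type p53, whereas MDA-MB-231 has mutant p53, which fits the selective p21 rise.

Could the beads be responsible? Even complete uptake would occupy only roughly 4% of a 2 pL cell, and PEG-coated polystyrene carrying metallic palladium should be fairly inert. Your saline controls carry the same load, so baseline toxicity largely cancels. The beads would have to substantially sensitise one line to doxorubicin, which is unlikely.

Fewer cells also needn't mean killing. With a doubling time of roughly 24 to 36 hours, complete arrest alone would leave MCF-7 about 35 to 50% below saline. This matters because your remaining cells could be mostly arrested cells, with little selection for resistance.

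The best explanation is a real difference between the lines, most likely p53–p21 arrest in MCF-7 with some death, although two unrelated lines cannot establish that cause. Next, repeat the coculture with TP53 knockdown versus control MCF-7, taking absolute counts at dosing and 24 hours, plus IdU incorporation and a death marker. A narrower gap would support p53's role. Add washout and regrowth to see whether your candidate markers accompany lasting survival.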